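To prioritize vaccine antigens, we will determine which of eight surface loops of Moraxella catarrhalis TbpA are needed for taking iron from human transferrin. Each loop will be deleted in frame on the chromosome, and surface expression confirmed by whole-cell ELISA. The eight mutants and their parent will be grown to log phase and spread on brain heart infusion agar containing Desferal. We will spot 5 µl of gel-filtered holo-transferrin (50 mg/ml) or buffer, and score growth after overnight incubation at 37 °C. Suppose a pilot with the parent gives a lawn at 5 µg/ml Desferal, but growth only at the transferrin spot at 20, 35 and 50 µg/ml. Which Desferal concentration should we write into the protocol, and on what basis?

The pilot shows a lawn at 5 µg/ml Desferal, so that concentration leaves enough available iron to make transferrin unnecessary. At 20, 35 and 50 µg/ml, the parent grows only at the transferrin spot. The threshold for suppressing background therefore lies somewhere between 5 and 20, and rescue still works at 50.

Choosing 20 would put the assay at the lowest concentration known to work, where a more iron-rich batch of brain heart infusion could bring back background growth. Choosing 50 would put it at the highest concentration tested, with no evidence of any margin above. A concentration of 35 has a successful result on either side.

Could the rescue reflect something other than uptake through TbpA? It could, and the successes counted so far show only that growth needs transferrin. To judge loop deletions, growth must also need the receptor. Transferrin binds iron reversibly, so even a gel-filtered preparation might give up enough overnight for a different uptake system to use. Whether it does so on these plates is something the parent alone cannot reveal.

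The consequence would be serious, because all eight mutants could grow and every loop would seem dispensable. Desferal competes for released iron, so this risk is greatest at 20 µg/ml and smallest at 50. The two ends of the range are therefore not equally doubtful. The parent already grows at the upper end, whereas the point at which receptor-independent growth stops has to be found with a receptor-null strain.

I would write 50 µg/ml into the protocol, on the basis that it best excludes growth without TbpA while still supporting the parent. Before scoring any loops, I would test a full tbpA deletion on transferrin at all three concentrations, accepting 50 only if that strain fails there. I would then include it on every batch of plates. I am fairly confident in 50, and would not trust 20 merely because its background is clean.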